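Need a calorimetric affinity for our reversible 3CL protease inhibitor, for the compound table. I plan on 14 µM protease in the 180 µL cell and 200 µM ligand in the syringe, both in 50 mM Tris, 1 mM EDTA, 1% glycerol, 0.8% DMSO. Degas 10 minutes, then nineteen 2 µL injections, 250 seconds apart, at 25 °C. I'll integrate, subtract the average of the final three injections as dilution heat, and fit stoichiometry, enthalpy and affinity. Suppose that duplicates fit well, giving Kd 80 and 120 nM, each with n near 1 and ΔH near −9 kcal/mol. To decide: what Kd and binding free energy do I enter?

I first want to know whether the last three injections are a fair blank for the earlier ones. The cell holds about 2.5 nmol of protease and each injection adds 0.4 nmol of ligand, so I reach equivalence around injection six or seven and finish near threefold excess. With Kd near 100 nM and roughly 20 µM free ligand, the protease is then about 99.5% saturated. Residual binding contributes well under 1% of an early peak, which is negligible beside the spread between duplicates.

What else might fail to cancel? DMSO and glycerol are matched, and a small mismatch would give nearly constant heat that the subtraction removes. A side reaction would have to vary appreciably across the run, and good fits with n near 1 give me no reason to suspect one. Tris ionisation heat doesn't cancel if binding moves protons, but that alters the apparent enthalpy without biasing Kd.

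With c around 140, the transition is measurable, so I'd enter Kd ≈ 100 nM (duplicates 80 and 120 nM). From ΔG° = RT ln(Kd/1 M), the runs give −9.7 and −9.4 kcal/mol, so I'd enter ΔG° ≈ −9.6 kcal/mol at 25 °C, noting the buffer and pH.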